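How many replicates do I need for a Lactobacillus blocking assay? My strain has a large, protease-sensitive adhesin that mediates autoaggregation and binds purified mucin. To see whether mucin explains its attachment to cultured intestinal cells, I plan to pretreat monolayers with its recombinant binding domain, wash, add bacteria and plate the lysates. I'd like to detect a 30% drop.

Best answer: Your calculation assumes that the blocker only removes attachment sites, yet it comes from a protein that joins bacteria together. Anything that binds copies of itself may supply a new site for each one it hides. Your domain could sit on mucin and recruit lactobacilli through their adhesin, shrinking the drop. More replicates would just make you more confident that mucin is irrelevant.

Pretreatment with an adhesin's own domain can leave counts unchanged while producing clumps, possibly through such bridging. For your strain this is only a suspicion, so run a pilot. Compare buffer with equimolar amounts of your domain, a nonbinding relative and a different adhesin that binds the same mucin sites. Image parallel wells and score the fraction of bacteria in clumps, which plating won't reveal. If bridging occurs, immobilised domain should also capture your strain but not an adhesin-negative mutant. Then calculate replicates from the effect and variance obtained with the alternative blocker.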